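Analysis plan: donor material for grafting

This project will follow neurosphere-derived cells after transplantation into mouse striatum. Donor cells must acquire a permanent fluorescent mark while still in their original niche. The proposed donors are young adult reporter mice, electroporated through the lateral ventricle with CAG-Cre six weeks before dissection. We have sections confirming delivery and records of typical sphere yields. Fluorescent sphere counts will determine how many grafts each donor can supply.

Donors will instead be GFAP-CreERT2 reporter mice treated with tamoxifen, although deeper astrocytes will also be marked. The proposed route chiefly reaches the ependymal layer, and the marked cells form only temporary 5-10-cell clusters. It would supply virtually no fluorescent spheres, even with a GFAP promoter or an eight-week interval.

In about three pilot donors, we will measure the fluorescent fraction among spheres exceeding a predefined diameter and verify renewal by passaging. Grafts per donor will equal that fraction multiplied by spheres per donor, divided by spheres required per graft.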